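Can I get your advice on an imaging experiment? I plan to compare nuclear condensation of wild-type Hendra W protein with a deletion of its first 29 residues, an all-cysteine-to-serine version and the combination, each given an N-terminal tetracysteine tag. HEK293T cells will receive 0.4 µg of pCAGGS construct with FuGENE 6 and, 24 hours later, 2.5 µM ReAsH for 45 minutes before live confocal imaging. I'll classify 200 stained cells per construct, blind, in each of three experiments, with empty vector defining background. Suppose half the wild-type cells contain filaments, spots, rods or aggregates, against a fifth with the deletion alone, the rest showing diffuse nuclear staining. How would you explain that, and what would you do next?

Let's picture soluble nuclear W in balance with assembled W. Going from 50% to 20% of cells means the deletion makes visible assembly less likely while still allowing it. The diffuse nuclear staining suggests the shortened protein is made and imported, as we'd expect with its localisation signal at the C-terminus.

Could we simply have less protein? Condensation depends on concentration, and changing an N-terminus can alter abundance. Scoring only stained cells largely handles transfection efficiency, so we'd need a substantial drop in protein per cell. Nothing here points to one, and we can check using total nuclear fluorescence in the same images.

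Could the label create the structures? The tag adds cysteines and ReAsH has some background binding, but both constructs share the tag and staining, and empty vector shows what the dye alone does. That is unlikely to produce a thirty-point gap.

Our best explanation is that residues 1–29 promote condensation, probably by supplying contacts that help nucleate assembly, while other regions support the remainder. Next we'd compare cells of matched nuclear intensity and separate filaments from spots, rods and aggregates. The cysteine mutants then tell us about the remaining route: a combination lower than either single mutant suggests separate contributions, while no further drop suggests a shared step, provided we're above background. We'd confirm the pattern by immunostaining untagged W, then use photobleaching recovery to see whether the residual structures are as stable as the wild-type ones.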